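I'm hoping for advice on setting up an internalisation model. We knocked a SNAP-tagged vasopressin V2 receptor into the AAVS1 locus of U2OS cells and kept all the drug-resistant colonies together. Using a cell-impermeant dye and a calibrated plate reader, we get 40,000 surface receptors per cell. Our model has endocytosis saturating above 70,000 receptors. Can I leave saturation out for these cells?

Keep it in for now. Your reader averages the well, and targeted, resistant pools can still span undetectable to very high expression for some receptors. If half were negative, expressers would average 80,000, already past saturation.

Image the surface label, finding cells by their nuclei and setting the threshold with dye-treated parental cells. Scale background-subtracted intensities to average 40,000 and count those above 70,000. Until then, run the narrow case beside hypothetical mixtures with up to half the cells negative and expresser CVs up to 150%, all with the same overall mean.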